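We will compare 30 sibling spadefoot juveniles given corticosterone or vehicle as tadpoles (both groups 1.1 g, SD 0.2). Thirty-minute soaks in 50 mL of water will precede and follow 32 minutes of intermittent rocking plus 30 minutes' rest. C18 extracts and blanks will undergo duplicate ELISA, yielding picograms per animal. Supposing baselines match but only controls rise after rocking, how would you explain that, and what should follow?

This design asks whether larval corticosterone exposure changes resting hormone release, the response to a later stressor, or both. Waterborne corticosterone is an indirect measure of circulating hormone, but it allows each small juvenile to be sampled twice. The rise in controls would show that the rocking, timing and assay can together reveal a response.

Reporting picograms per animal raises the question of body size, since larger animals may release more hormone. To explain this pattern, however, size would have to differ between groups or change between soaks. Both groups average 1.1 g with the same spread, and an animal's size will barely change in about an hour. Each also serves as its own baseline. Size may add some scatter, but it cannot plausibly produce a rise confined to controls, and dividing by mass would leave the conclusion intact.

The analysis should compare the change between groups directly, using a treatment-by-time interaction with individual as a repeated factor. A significant rise in one group and a nonsignificant one in the other is not itself that comparison. Using siblings limits genetic variation, although generalising will require further families.

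Matching baselines indicate that the treated animals still secrete corticosterone normally at rest. What they lack is the increase within the sampled window. Stronger negative feedback, reduced hypothalamic or pituitary drive, or reduced interrenal capacity could each account for that. An ACTH challenge should come next: a normal response would place the change upstream of the interrenal tissue, while a weak one would point to reduced interrenal responsiveness. Additional sampling times would distinguish a smaller response from a shifted one.

The supported conclusion is that corticosterone exposure in tadpoles blunts the acute hormonal stress response after metamorphosis while leaving baseline release unchanged.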